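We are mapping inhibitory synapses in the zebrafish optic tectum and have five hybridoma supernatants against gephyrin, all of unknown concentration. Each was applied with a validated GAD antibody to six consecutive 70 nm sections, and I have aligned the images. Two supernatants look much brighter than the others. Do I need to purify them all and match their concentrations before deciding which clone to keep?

You can probably rank them now. Brightness and synapse counts depend on concentration, so compare the share of each clone's puncta that lies at synapses.

Convert each channel to p = Φ((intensity − mean)/SD), using its own image statistics and the standard normal cumulative distribution Φ. Multiply probabilities over 0.2 × 0.2 µm and require signal in two consecutive sections. Combine gephyrin with GAD in a 0.6 µm adjacency window. Try a cutoff of 0.9, inspect a small region, and then hold the cutoff constant.

Rank by detected synapses divided by gephyrin puncta, breaking ties with synapses per µm³. For validated antibodies processed this way, the fraction changes little over roughly hundredfold dilution, whereas density drops about two- to eightfold. A good but dilute clone should therefore still rank well.

That pattern rests on limited mouse cortex evidence and may fail for poor antibodies. Dilute and retest any bright supernatant that scores badly. Finally, titrate the winner in tectum, plotting both measures, and choose a dilution that retains density. Even a high fraction cannot exclude cross-reactivity.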